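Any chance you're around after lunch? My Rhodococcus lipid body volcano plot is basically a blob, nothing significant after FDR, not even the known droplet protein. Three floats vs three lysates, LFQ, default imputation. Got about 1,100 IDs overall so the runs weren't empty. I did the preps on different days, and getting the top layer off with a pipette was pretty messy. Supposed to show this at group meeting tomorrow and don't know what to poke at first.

I'd poke at the imputation first, then the variation between floats. With three replicates, either can wipe out significance, and you can check both this afternoon.

Start with the known droplet protein's six intensities before imputation. If it's high in every float and missing from the lysates, imputed values may be shrinking the difference or inflating the variance. If it's missing from one float, a low imputed value there will wreck the test. If it's measured everywhere but swings between floats, suspect the preps. Also compare raw and LFQ intensities, because LFQ normalization assumes most proteins are unchanged, which is a poor fit for floats versus lysates.

Next, look at IDs per sample, replicate correlations and a PCA without imputation. One float with few IDs suggests poor recovery, while clustering by day suggests a batch effect. Floats that look just like lysates, full of ribosomal proteins and EF-Tu, point to carryover from the pipetting. Check the sample labels while you're there.

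Then remove contaminants and decoys, log2 transform, and keep proteins measured in at least two floats. Run limma without imputation, with prep day as a blocking factor if each float has its own matched lysate. List proteins found in all floats and no lysates separately, since the abundant ones may be good candidates. Only drop a replicate for a clear technical failure.

For tomorrow, show the PCA, the known protein's values per prep, and a ranked enrichment plot, labelled as preliminary. If that protein rises in all three pairs, you probably have usable but underpowered data. If it's flat, check its abundance rank in the floats by iBAQ. A major coat protein can be plentiful in lysate too and barely enrich in a crude algal prep, and the same may hold for Rhodococcus. If it's near the top and staining shows intact droplets, shortlist other abundant float proteins for tagging, skipping obvious contaminants. If it's scarce or erratic, or carryover dominates, the floats need repeating.

For that repeat, overlay with plenty of clean buffer, collect with a tube slicer or lift the fat pad with a spatula, and refloat twice. Aim for four or five replicates, delipidate with cold acetone and digest them together. Run a gel before submitting, as a clean float should look clearly different from lysate.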